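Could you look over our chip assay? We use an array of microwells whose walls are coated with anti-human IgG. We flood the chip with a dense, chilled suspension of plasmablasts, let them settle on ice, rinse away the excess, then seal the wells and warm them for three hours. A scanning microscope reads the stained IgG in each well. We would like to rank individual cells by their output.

Your wells are private only once they are sealed. While cells settle, all the coated walls share one liquid, and even chilled plasmablasts release some IgG. Whatever binds then survives rinsing and gets credited to that well's occupant.

1. Wash and chill the cells, then add unconjugated anti-IgG to about 25 µg/mL before flooding the chip. This is the most important change, because it catches stray IgG in solution.
2. Keep it present throughout settling.
3. Rinse gently and thoroughly with cold, blocker-free medium before sealing. Trapped blocker would compete with the walls for each cell's real output.
4. Warm for about 30 minutes, then chill and stain. Three hours may saturate the coating and flatten your ranking.

The dose and timing come from nanovial work and are only starting points for a chip. Load one array with blocker and one without, and compare empty wells and wells holding IgM-positive cells against an array that never received cells. Those negatives should dim while bright wells stay bright. Run a time course before incubating longer.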